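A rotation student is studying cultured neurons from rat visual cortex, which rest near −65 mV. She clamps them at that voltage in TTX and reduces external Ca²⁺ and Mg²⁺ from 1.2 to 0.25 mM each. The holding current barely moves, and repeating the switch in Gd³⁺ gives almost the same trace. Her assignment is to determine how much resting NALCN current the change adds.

1. Does this exclude a substantial NALCN gain?

No. Limited evidence suggests low divalents can also recruit a Gd³⁺-sensitive, voltage-dependent outward current that conceals NALCN near rest.

2. What should she measure?

She should record the Gd³⁺-sensitive response from −100 to −50 mV. If it reverses well below 0 mV, she should take the −100 mV value, where interference seems smallest, and multiply by the driving-force ratio, 65/100.

3. Is that the maximum possible gain?

No. This approximation assumes ohmic behavior. Hyperpolarization can reduce NALCN conductance in cell lines, so the truth could be larger.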